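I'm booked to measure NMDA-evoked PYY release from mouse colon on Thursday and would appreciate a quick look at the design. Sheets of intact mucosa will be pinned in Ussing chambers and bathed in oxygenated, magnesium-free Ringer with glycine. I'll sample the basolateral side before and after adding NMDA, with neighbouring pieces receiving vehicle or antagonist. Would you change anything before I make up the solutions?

Go ahead with that Ringer, since omitting magnesium relieves the channel block you need to overcome. I would hesitate if you were using primary crypts grown on coated plates, which can quickly let go of the surface without Mg²⁺, even with calcium present. Your mucosa is intact and held by pins, so the measurement does not depend on adhesion to a dish. Use the same buffer in all chambers, monitor tissue resistance as you normally would, and compare each piece's change in PYY release with that of its vehicle-treated neighbour.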